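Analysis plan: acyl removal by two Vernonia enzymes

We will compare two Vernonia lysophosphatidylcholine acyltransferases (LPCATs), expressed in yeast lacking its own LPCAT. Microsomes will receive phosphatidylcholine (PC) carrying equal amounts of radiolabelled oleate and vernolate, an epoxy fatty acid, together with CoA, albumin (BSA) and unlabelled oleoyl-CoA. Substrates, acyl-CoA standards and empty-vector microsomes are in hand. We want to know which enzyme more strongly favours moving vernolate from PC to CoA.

The primary outcome will be label in acyl-CoA plus free fatty acid, because yeast thioesterases can destroy the product unevenly. They hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA, and BSA effectively protects only the latter. Nearly all transferred ricinoleate therefore becomes free acid, even with an unlabelled acyl-CoA trap, and counting acyl-CoA alone reverses the apparent preference. Vernolate may or may not behave similarly, so it needs its own test.

1. We will incubate vernoleoyl-CoA and oleoyl-CoA separately with empty-vector microsomes at the working BSA concentration and measure their survival.
2. We will deliver 9 nmol labelled PC to freeze-dried microsomes (about 40 µg protein), add 200 nmol CoA, 1 mg BSA and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2, and incubate for an hour at 30 °C.
3. Parallel controls will contain either empty-vector microsomes or the CoA scavenger dithionitrobenzoic acid (DTNB), in excess over free thiols. Omitting CoA is inadequate because thioesterases regenerate it from oleoyl-CoA.
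4. We will extract with acetic acid and chloroform/methanol, retaining both phases and the denatured BSA, which holds most of the acyl-CoA. Since acid can open epoxides, a vernolate standard will pass through the whole workup to check recovery.
5. Free acids in the chloroform phase will be separated by thin-layer chromatography and counted.
6. The aqueous phase and protein will be washed three times with chloroform, saponified, acidified and extracted. Their fatty acids will then be separated and counted.
7. For each acyl group, we will calculate transfer = (acyl-CoA dpm + free acid dpm − empty-vector dpm in both pools) / specific radioactivity.

Enzymes will be ranked by their ratio of vernolate to oleate transfer. We will attribute free acid to transfer only if DTNB reduces both products to traces, since release that persists suggests phospholipase activity. Any preparative yield will be estimated from surviving acyl-CoA alone.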